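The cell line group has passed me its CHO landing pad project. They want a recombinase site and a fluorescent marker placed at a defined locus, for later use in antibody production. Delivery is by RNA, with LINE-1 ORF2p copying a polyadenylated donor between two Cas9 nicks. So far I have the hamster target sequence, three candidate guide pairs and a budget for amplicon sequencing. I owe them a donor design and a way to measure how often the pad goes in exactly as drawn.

My biggest decision is the length of the primer binding sites. Short ones would be the natural choice from prime editing, but base pairing alone doesn't dictate where ORF2p starts. It prefers poly(A) and puts up with mismatches, so the flap intended for the first-strand site, PBS1, can apparently prime on the donor's tail. Picking a flap with few Ts is no guarantee. With 13 nt, about half the reads at that end could carry indels while the second-strand end, PBS2, is almost spotless. Marker selection would keep those cells.

I'll therefore begin with roughly 30 nt on each side. That offers perhaps 80% clean PBS1 reads without an obvious loss of insertions, whereas 50 nt may depress the rate.

For measurement, I need one amplicon per junction and independently edited cultures. Each junction gets its own fraction, with indel-free reads on top and every quality-passing read for that junction underneath. I'll take broad gel slices and set broad alignment windows, since losing alleles with tens of added bases or 40–80 missing ones would flatter the result.

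Then I'll map the top defective alleles against the donor from end to end. The sign of a tail start is a copy of whatever lies between PBS1 and the poly(A), often accompanied by duplicated PBS1 or an A/T stretch. Deletions go in another column because I can't assume the same origin.

Mostly tail-derived errors would prompt me to extend PBS1. Other recurring errors would send me to the spare guide pairs. The winner must combine accurate joins with a usable insertion rate. Every revision gets both junctions reread, because the payload can lose bases near PBS2, followed by long reads through the pad.

The tail explanation is inferred, and these expectations rest on sparse HEK293T evidence. I'll include a short-site donor to see whether length matters similarly in CHO.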